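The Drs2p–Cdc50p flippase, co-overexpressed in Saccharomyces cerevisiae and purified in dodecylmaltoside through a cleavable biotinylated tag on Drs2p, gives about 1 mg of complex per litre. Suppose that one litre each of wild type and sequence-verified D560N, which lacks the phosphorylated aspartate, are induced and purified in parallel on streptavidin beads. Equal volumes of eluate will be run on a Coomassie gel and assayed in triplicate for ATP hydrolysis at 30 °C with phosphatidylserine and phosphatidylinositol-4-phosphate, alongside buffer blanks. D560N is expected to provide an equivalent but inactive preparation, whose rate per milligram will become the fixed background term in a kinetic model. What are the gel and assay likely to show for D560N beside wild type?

Without Asp560, Drs2p cannot form its phosphoenzyme, so D560N should have essentially no lipid-stimulated turnover of its own. Buffer blanks account for spontaneous ATP breakdown, and any remaining hydrolysis should come mainly from co-purifying yeast ATPases. Native Drs2p is untagged and should contribute little.

Whether the preparation is equivalent is less certain. Sequencing and parallel handling do not ensure equal expression, assembly or survival in detergent, and your 1 mg per litre is not a measurement of the mutant. The substitution is small, but it removes a charge from the active site and prevents the pump from reaching its phosphorylated conformations. That can affect both its stability and its hold on Cdc50p, which helps it fold and leave the endoplasmic reticulum. Because only Drs2p is tagged, weakly held Cdc50p could also wash away. Loading equal volumes will display such differences without correcting them.

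Would that matter for an inactive control? It would once you divide by milligrams. Contaminants carried through from equal amounts of membranes and beads need not fall with Drs2p yield. If the mutant gave a third as much protein with the same contaminating activity, its rate per milligram would overstate the wild-type background threefold, however tight the triplicates.

I would therefore expect wild type to show clear Drs2p and more diffuse, glycosylated Cdc50p bands, with robust hydrolysis. D560N should show a low rate per volume, and may well give fainter bands, particularly for Cdc50p, against similar contaminants, although the extent of any loss cannot be predicted.

Don't fix its rate per milligram in the model in advance. Quantify both subunits and the contaminants on your planned gel, and, provided the contaminants match, use the D560N rate per equal volume of eluate as the background for that paired preparation.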